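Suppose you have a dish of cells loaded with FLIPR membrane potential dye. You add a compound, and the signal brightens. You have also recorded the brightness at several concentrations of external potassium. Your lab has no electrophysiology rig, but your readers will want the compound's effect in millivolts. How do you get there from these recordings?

Most people put published permeabilities into the Goldman-Hodgkin-Katz equation. If those exaggerate sodium and chloride permeability, the calculated voltages crowd together, the dye looks too sensitive, and you may report half the real effect.

Try the Nernst relation instead. Keep the steps above 10 millimolar, since cells stray from it near resting potassium. Divide each background-corrected plateau by baseline to get F/F0, and plot its natural log against the natural log of the fold increase in potassium. Fit a line with an intercept. At 22°C, your compound's effect is 25.4 millivolts times ln(F/F0), divided by that slope.

Limited evidence says you can land within roughly 10% of voltage clamp. But potassium must govern the potential, and even HEK cells don't always oblige. So look at minus the slope, which is the dye's apparent charge. You want about −0.7. A magnitude of one or more warns that your answers are too small. Well under 0.6, your cells may have depolarised less than predicted, making your answers at least twice too large. Confirm that calibration with an electrode first.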